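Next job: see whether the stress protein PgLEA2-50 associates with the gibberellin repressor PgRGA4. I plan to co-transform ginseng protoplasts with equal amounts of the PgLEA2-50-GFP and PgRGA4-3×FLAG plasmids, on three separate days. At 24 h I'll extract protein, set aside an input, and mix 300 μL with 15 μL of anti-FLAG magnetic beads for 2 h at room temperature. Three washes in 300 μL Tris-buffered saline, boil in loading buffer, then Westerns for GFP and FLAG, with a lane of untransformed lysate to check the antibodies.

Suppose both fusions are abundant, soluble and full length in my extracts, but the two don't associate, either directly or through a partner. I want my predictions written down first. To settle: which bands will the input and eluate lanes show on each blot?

The inputs are sampled before capture, so they contain both fusions whether or not the two associate. The beads then retain PgRGA4 through its FLAG tag. Without an association, PgLEA2-50-GFP can reach the eluate only through liquid carryover or nonspecific adsorption.

Carryover should be negligible. If roughly 10 μL remains after each magnetic separation, three 300 μL washes dilute the unbound protein about 30,000-fold.

Adsorption deserves more thought, because an abundant fusion spends two hours with the beads at room temperature and the washes contain no stated detergent. To resemble a convincing interaction, however, it would have to survive washing at something like a percent of the amount loaded, as a rough scale. Aggregation could do that, but this fusion is soluble and intact, and nothing given suggests an affinity for the antibody or matrix. A trace on long exposure is plausible, while a strong band is unlikely. Untransformed lysate cannot measure this background because it contains no GFP fusion. Interpreting any positive result would therefore require PgLEA2-50-GFP extract without the FLAG bait, taken through the same beads.

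On the GFP blot, the input should show PgLEA2-50-GFP at the LEA protein's mass plus about 27 kDa, and the eluate should show no such band, or at most a faint trace. On the FLAG blot, both input and eluate should show PgRGA4-3×FLAG at its native mass plus about 3 kDa, usually enriched in the eluate. The untransformed lane should show neither fusion. Boiling may also release antibody chains near 50 and 25 kDa, which will appear in the eluate on either blot if the secondary antibody recognizes them and should not be mistaken for the GFP fusion.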